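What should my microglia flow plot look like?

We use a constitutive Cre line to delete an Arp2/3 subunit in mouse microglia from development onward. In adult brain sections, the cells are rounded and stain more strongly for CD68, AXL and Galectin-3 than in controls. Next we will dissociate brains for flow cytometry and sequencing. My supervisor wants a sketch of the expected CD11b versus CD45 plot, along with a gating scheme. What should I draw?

A cell's position on that plot reflects two separately regulated surface proteins. When microglia develop without Arp2/3, activation genes can rise while identity markers fall, and some cells change much more than others. Your histology therefore does not justify drawing one cloud moving up both axes, as you might for inflammation.

Sketch two mutant populations, both CD45-low. Put one near the controls and the other markedly lower on CD11b. Add a CD45 rise only if you have independent evidence for it. Then test the sketch as follows.

1. Process Cre-only controls alongside the mutants. Gate live, single CD45-positive cells, and exclude CD3, CD19, Ly6C and Ly6G. Do not require P2RY12 or TMEM119, since both can fall.
2. Inspect the entire CD11b range before setting any threshold, locating background with a fluorescence-minus-one control. This step matters most, because a conventional CD11b-high gate can discard the most altered cells.
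3. If there is a split, draw CD11b-high and CD11b-low gates within the CD45-low band. Report low/(low + high) for each mouse, plus both markers' intensities in each gate. One overall median would conceal the split.
4. Sort both populations for bulk sequencing. For single-cell sequencing, sort all CD45-positive cells and assign identity afterward. Look for cells with reduced Itgam, which encodes CD11b, together with high Apoe and Ms4a7 and weak homeostatic gene expression.
5. Co-stain sections to check that the loss is present without dissociation. Validate IBA1 against nuclear PU.1 in both genotypes, then score CD11b among IBA1-positive cells. If IBA1 is unreliable, use parenchymal PU.1-positive cells. The percentage need not match flow, because the assays differ in sensitivity.

The evidence for this pattern comes from a single knockout model, so measure your own proportions and check for a small CD45 increase. Any claim about the low population's origin requires fate mapping, since other macrophages also express Ms4a7.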